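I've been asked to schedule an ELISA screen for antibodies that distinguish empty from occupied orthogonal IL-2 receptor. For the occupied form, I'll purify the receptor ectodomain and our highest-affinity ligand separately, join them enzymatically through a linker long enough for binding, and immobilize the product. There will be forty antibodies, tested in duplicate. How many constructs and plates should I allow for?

The count depends on whether I can trust affinity when choosing a partner to tie to its receptor. In living cells that can go wrong, probably because early, tight engagement gets the receptor internalized and destroyed. A potent IL-2 fusion can thus support Tregs worse than a weak one, and that job would need a panel of ligands and linkers.

But such a loss needs a cell to do the removing. My partners first meet after purification, and I need only occupancy, which tighter binding favors. Nothing in an ELISA well can internalize them.

I'll make the one conjugate with the highest-affinity ligand. Forty antibodies in duplicate take eighty wells per form, so I'll book two 96-well plates, leaving thirty-two wells for the ordinary blanks and controls.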